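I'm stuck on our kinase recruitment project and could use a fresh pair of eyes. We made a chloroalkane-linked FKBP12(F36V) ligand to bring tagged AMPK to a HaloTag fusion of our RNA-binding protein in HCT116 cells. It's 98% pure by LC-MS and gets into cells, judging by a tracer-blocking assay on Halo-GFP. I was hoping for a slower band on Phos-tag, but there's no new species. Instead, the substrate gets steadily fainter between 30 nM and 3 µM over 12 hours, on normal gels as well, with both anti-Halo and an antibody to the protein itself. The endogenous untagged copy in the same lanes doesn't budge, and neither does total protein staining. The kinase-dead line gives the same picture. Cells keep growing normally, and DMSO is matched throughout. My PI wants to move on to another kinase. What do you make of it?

I think you've made a degrader of the Halo fusion. Chloroalkane bridges to FKBP12(F36V) can deplete their Halo-tagged target regardless of the recruited enzyme's activity. The spared endogenous copy implicates the tag, and the kinase-dead result argues against phosphorylation, so changing kinase would probably carry the problem along. I'd change the tag pair first. Replacing Halo with bromoTAG lets you keep your AMPK constructs and use the non-covalent bridge BDPIC, starting at 100 nM for two hours. Success depends on the target, so recheck abundance and phosphorylation separately.

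The mechanism of loss is uncertain, but I'd consider three causes, in this order:

1. The ligand acts as a hydrophobic tag, sending Halo to protein quality control. Loss should persist without tagged AMPK. To keep Halo, try a more polar linker and confirm you have HaloTag7.

2. Recruited AMPK brings along a ubiquitin ligase. Loss should require tagged AMPK and be blocked by excess free FKBP ligand. Here, an isolated kinase domain or another kinase makes sense.

3. The fusion becomes insoluble, as RNA-binding proteins readily do. Lysing directly in hot SDS should recover it, and lower expression may prevent it.

Before recloning, run one 12-hour experiment at 1 µM, comparing cells with and without tagged AMPK, tenfold excess FKBP ligand and hot SDS lysis. Add a six-hour pair with and without 10 µM MG132 to test proteasome dependence.

Meanwhile, look for phosphorylation at 15, 30, 60 and 120 minutes with 100 to 300 nM, before much substrate disappears. Include an AMPK activator such as MK-8722, with phospho-ACC as its control, because recruited AMPK may be largely inactive. I'd move on only if active AMPK demonstrably binds a stable fusion and still gives no phosphorylation.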